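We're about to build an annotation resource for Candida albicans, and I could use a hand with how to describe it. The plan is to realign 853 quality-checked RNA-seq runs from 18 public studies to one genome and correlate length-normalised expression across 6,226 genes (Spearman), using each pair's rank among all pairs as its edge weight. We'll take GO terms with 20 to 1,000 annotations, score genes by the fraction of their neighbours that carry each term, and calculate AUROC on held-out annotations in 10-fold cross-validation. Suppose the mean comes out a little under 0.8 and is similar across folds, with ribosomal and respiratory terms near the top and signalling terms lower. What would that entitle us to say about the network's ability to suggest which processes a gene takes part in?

Neighbour voting grew up largely on budding yeast interaction and expression data. It relies on genes in a shared process being co-regulated, on conditions varied enough to reveal that, and on annotations reasonably independent of the network. Candida fits well: it has similar transcriptional modules, 18 studies should supply useful variety, and much of its annotation comes from orthology and mutant phenotypes.

I did consider whether heavily annotated hubs could win for every term. That is a real problem in literature-curated networks, where popular genes accumulate both edges and annotations. Your edges come from measuring all genes together, and scoring by the fraction of neighbours removes the automatic reward for having many. Connectivity may still help with ribosomal terms, but it would have to predict membership strongly across most terms to explain a mean near 0.8, which is unlikely. A degree-only AUROC is a cheap baseline to report, and I'd expect it much nearer 0.5.

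You can say that co-expression usefully prioritises genes for biological processes: averaged over terms, a held-out annotated gene outranks a gene lacking that annotation nearly four times in five. Stronger ribosomal and respiratory performance is expected, since signalling is largely regulated after translation. Present the outputs as ranked hypotheses with per-term scores, because AUROC does not give the fraction of top suggestions that are correct.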